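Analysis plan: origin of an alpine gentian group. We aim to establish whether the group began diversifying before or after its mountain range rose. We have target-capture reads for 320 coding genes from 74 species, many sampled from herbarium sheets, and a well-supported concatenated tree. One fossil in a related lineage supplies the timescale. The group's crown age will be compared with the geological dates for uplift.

The only calibration lies outside the group, so its age rests on relative branch lengths. Processing can shift such ages by tens of percent without changing relationships, and bootstrapping one alignment cannot reveal this. Because evidence on the size is limited, we will measure it here. We will align two ways, one codon-aware, and filter each at three sample-completeness thresholds. Holding the fossil constant, we will re-estimate branch lengths, cross-validate smoothing and date bootstraps in treePL for all six versions. We will report their sensitivity range, and claim an order of events only if every defensible version supports it.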